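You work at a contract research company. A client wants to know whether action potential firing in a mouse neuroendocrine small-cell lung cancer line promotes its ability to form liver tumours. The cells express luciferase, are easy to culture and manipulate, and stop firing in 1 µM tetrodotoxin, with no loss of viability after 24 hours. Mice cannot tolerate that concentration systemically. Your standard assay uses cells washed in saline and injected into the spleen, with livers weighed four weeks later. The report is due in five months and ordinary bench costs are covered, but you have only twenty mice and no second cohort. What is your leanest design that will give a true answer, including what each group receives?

If we follow a tetrodotoxin-treated cell and a vehicle-treated cell from dish to liver, the intended difference hardly survives the journey. The block is reversible, we wash in saline, and both cells are then free to fire for four weeks. Pretreatment might leave a lasting effect, but equal liver weights would tell us nothing about firing during tumour growth, and our only cohort would be gone. Since we cannot dose the mice, the silencing has to travel with the cells.

These cells are easy to manipulate, so stable Kir2.1 expression is practical and should hold them below threshold. Knocking out sodium channels would be closer to the toxin's action, but several isoforms may contribute, and isolating clones would introduce differences in tumour-forming ability. Pooled populations avoid that. A non-conducting Kir2.1 control matches transduction, selection, protein load and passage history, so parental cells need no mice of their own.

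We could still be misled if Kir2.1 failed to silence this line, faded, or simply killed the cells. Their tolerance of tetrodotoxin does not settle that, but we can check it in culture. Hyperpolarisation may also affect more than spikes, which limits how narrowly we can attribute a reduction. Immune recognition of luciferase applies to both groups, and liver weight does not depend on reporter expression, so our standard endpoint can stay.

Ten weeks for building and checking the pools, plus four in mice, leaves time to report. Ten animals per group should reveal a large effect, though a small one could escape us.

We should randomise ten mice to Kir2.1-expressing cells and ten to non-conducting Kir2.1 cells, injecting equal viable numbers of saline-washed pools intrasplenically and weighing livers blind at four weeks. Beforehand, we confirm that only active Kir2.1 abolishes firing, with viability preserved, through four weeks of culture. We report the effect as that of sustained electrical silencing, since hyperpolarisation itself might contribute. I am fairly confident this will reveal any large dependence.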